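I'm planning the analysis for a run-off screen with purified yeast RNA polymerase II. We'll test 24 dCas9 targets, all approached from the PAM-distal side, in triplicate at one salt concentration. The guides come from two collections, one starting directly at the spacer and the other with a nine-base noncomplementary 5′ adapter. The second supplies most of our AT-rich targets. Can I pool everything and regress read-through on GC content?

Your guides differ in a second way that tracks GC content: some carry an unpaired overhang where separation begins. Wherever an advancing enzyme peels a strand away, such an overhang could help it, probably by making the first pairs easier to part.

If so, your AT-rich targets will leak partly because of their adapters. The pooled slope would exaggerate the protection given by GC pairs, or create it from nothing. Triplicates would faithfully repeat the bias.

Against E. coli polymerase, unpaired 5′ extensions weaken dCas9 in this orientation. Strengthening comes from extensions that reach across the bubble and pair with the displaced DNA strand. The tail evidence is limited, and Pol II needs its own test. Make several guides, spanning your GC range, both with and without the adapter, and run each pair with identical chase times and elongation factors. If the adapter matters, those versions should give more run-off. In that case, remake that collection without adapters before pooling, since one correction factor may not suit every target. Until you know, fit the collections separately.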